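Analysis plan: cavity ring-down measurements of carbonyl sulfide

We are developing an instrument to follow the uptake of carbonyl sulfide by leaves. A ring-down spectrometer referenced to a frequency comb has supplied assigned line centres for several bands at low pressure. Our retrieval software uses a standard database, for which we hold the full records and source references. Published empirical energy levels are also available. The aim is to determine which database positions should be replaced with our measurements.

Database labels will be verified before any replacement. An incorrect branch letter changes upper J while leaving position, intensity and lower state intact. Joining directly on labels could therefore overwrite a good position with that of another transition, however precise our instrument is.

We will first link fully assigned database records to their parent list using only exact lower-state assignment, wavenumber and intensity. Starting tolerances will be 0.005 cm⁻¹ and a factor of two, after temperature and abundance conventions are aligned, and will be varied to test stability.

Disputed lines will receive the allowed upper level, with J′ equal to J″ or J″ ± 1, whose empirical energy reproduces E″ + ν. Original branches and parities will be archived. Evidence from another molecule cannot predict the error rate here, so we will measure it and retain the supplied labels if it is negligible.

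Our measurements will then be joined on the verified labels, without any limit on wavenumber difference. Relabellings, position differences and unmatched lines will be reported separately.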